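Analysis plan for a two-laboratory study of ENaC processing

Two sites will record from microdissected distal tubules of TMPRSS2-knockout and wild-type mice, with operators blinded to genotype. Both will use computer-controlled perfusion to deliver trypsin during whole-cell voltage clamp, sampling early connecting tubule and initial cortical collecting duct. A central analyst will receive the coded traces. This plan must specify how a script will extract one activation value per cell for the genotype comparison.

The outcome will be an early normalized current, corrected against mock-treated cells. The script will not search for a plateau, because clear responses to our dose of 20 µg/ml usually peak within 3–5 minutes and then subside. Uncorrected ratios would also credit trypsin with the spontaneous rise in collecting duct current.

Each site will first record a few treated and mock cells per segment and coded genotype for 10–15 minutes. The reading time will be +3 minutes unless peaks fall outside 3–5 minutes, in which case it will move for all groups.

The perfusion program will alternate solutions with and without 4 µM amiloride, and trypsin-free solutions will contain 2 µg/ml soybean trypsin inhibitor. The script will divide amiloride-sensitive current at the reading time by its value at −1 minute. It will then subtract the mean ratio of identically timed mock cells from the same site, segment and genotype, assuming that drift adds equally to both arms.

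We will plot both arms together and compare genotypes on the corrected values.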